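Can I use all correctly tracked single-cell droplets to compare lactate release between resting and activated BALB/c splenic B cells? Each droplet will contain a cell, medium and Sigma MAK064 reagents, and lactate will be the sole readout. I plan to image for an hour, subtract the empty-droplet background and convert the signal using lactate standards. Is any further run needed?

When this kit shares droplets with mouse B cells and an Alexa Fluor 647 IgG probe, the probe often fades, making IgG unmeasurable. Discarding those droplets then biases the sample toward lower lactate release, which is why combined assays need fading scores and a kit-free IgG run.

Your droplets contain no such probe, so you have no IgG signal to lose and no cells to exclude for fading. That extra run is unnecessary. Subtract background, apply your standards and compare the groups using all correctly tracked single cells, as planned.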